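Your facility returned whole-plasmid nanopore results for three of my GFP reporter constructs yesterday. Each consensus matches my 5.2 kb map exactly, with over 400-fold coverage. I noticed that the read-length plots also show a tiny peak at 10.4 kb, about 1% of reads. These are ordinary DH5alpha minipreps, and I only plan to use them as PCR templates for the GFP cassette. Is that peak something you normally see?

Yes, that's a normal thing to see. A small peak at exactly twice the plasmid length is almost certainly plasmid dimer, meaning two copies joined head to tail in one circle. Low levels are common in minipreps, even from recA strains such as DH5alpha, and 1% is no cause for concern.

A dimer has the same sequence as the monomer, so its reads agree with your map, and it carries the same GFP cassette, so it will give the same PCR product. With an exact consensus match at over 400-fold coverage, you can use all three preps as they are. There's no need to retransform or resequence.

For the PCR, about 1 ng of plasmid in a 50 microliter reaction with a high-fidelity polymerase and 25 cycles is usually plenty. If the product is going into a cloning reaction, treat it with DpnI first so that leftover template doesn't give you background colonies.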